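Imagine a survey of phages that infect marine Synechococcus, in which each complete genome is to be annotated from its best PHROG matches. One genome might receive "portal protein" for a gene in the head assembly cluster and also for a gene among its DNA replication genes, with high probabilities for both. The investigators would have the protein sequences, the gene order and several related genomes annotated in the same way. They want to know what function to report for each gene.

An annotation of this kind is produced by two separate acts. Someone gives a family a name, and a search later places a new protein in that family. The reported probability concerns only the second act. Thus a protein can match almost perfectly and still receive an incorrect name.

It also follows that related genomes provide no independent vote. Their proteins match the same family and acquire the same name, right or wrong. Misnaming can occur in phage family databases, which is a reason to check these genes without presuming that either label is false.

The next question is where an error would become visible. A tailed phage normally encodes one portal protein. If an unrelated family carried that name, a genome containing both families would appear to encode two. Duplicated single roles are therefore a cheap place to look, and the copy outside the head cluster deserves attention first.

The test must draw on information that did not come from that name. Known structures and neighboring genes supply it, which leads to the following procedure.

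1. Construct each protein's profile from UniRef30 with HHblits.
2. Assign PHROG families using HH-suite, with starting cutoffs of probability ≥ 80% and E-value ≤ 1e-4. Leave other proteins as unknown.
3. Compare all profiles with pdb70, since searching only the unknowns would skip both supposed portals. Retain the first hit with probability > 80% and E-value < 1e-3.
4. Assess coverage manually, as a small domain cannot speak for a whole protein.
5. Interpret the suspect's hit together with its neighbors.

The decision follows from their agreement. A broad portal match means that an unusual location is insufficient reason to rename. Contradictory evidence, a small-domain match or no usable check leaves the function uncertain. If a broad match and the neighbors both indicate a replication function, and the head cluster gene fills the portal role, adopt that function as the putative first choice and record the displaced label, database release and evidence.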